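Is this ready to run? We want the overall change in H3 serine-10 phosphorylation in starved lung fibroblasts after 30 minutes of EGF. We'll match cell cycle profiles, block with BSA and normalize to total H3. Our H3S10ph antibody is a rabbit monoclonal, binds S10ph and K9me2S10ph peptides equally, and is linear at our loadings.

With one antibody standing for a total, I ask whether anything could keep it off part of the target, which would then seem scarce. Proteins on nanoparticles, for example, label poorly in serum, probably because other proteins shield them.

Your equivalent would be lysine 9 dimethylation, since the EGF rise can fall on tails that carry it. Results vary by lab, so any uncharacterized clone should be checked on peptides and run beside a dual-mark antibody. But missing the response requires an antibody that the methylation hinders, and your peptide data answer that check.

Go ahead as written, and report the fold change over vehicle as serine-10 phosphorylation of both forms together.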